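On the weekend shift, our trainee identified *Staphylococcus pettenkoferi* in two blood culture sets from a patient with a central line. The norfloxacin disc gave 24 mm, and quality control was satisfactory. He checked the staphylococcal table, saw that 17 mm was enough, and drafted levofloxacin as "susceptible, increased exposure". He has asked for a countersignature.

Leave levofloxacin pending and measure its minimum inhibitory concentration. He read the table correctly, but this species usually produces about 36 mm, so his isolate is some 12 mm short. Resistant isolates can give 22–25 mm and easily clear the genus-wide cutoff, a mismatch that quality control cannot detect. The evidence is slight, and the small zone does not itself prove resistance, so let the direct test decide. If it exceeds 1 mg/L, confirm it by a second method and report resistant under EUCAST version 15.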